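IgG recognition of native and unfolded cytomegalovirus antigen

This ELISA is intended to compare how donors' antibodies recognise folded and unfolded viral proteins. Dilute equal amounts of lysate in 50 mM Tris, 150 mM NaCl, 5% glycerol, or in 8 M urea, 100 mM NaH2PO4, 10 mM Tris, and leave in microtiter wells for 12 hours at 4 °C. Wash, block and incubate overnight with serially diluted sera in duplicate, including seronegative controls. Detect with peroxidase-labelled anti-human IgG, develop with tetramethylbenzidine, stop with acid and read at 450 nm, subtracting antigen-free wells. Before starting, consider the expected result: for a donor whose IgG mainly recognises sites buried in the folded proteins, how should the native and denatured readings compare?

I'll follow the buried sites from lysate to colour. In Tris they mostly stay hidden, while 8 M urea exposes them and also dissolves some aggregated protein. Whatever fails to adsorb is lost in the wash, so I first wonder whether urea leaves too little antigen behind. It can alter coating efficiency, but proteins generally adsorb usefully from urea, and the loss would have to be severalfold to cancel a strong preference for buried sites.

Next the urea is washed away, so it cannot harm the antibodies or peroxidase. Could the antigen then refold? Some local structure may return, but chains stuck to plastic at many points rarely recover their full fold. Conversely, adsorption partly unfolds the native preparation, and lysate already contains some damaged protein. That raises the native reading and narrows the gap, but is unlikely to reverse it.

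Finally, retained IgG becomes colour. Antigen-free wells account for binding to the blocked plastic, seronegative sera reveal nonspecific binding to lysate, and the dilution series lets me avoid saturated readings.

I expect this donor to give higher corrected OD450 and a higher titre on denatured antigen. The native signal will probably be above background, and the curves may converge at the highest serum concentrations, so I would compare them where both fall with dilution.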